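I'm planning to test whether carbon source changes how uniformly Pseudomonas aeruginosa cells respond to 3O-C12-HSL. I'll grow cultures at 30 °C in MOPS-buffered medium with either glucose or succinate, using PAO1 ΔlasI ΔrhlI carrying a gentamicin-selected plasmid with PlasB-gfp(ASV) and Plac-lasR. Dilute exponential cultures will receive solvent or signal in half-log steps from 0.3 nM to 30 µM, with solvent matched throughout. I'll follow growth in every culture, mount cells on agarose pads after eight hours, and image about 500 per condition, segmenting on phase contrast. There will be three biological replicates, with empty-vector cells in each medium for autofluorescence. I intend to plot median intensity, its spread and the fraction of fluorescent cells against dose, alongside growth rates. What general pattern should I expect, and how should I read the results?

Your strain cannot make its own signal, and LasR comes from a promoter that should be roughly constitutive in Pseudomonas, so the main feedback that could split the population is absent. The likeliest pattern is a single broad distribution that slides upward with dose and then saturates. I would guess at a midpoint in the tens to hundreds of nanomolar, with much less confidence in that number than in the shape. The fluorescent fraction will rise steeply as the distribution crosses your threshold, even if no cell behaves like a switch.

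The signal you add will not all remain available. Ring opening should be modest at 30 °C in MOPS, although heavy growth on succinate can push the pH upward. Efflux lowers the internal concentration, and the cells' acylases can destroy signal, mainly in dense cultures. Those losses would chiefly shift the curve along the dose axis, so a different midpoint between media need not mean different uniformity. Even 30 µM supplies too little carbon to matter as food, and your growth curves will reveal any toxicity.

The GFP is both diluted by division and degraded through its tag, so faster growth, probably on succinate, could lower brightness without any change in sensing. Dimmer cells also look relatively noisier near background, which your empty-vector controls will define for each medium. Plasmid copy variation will add spread throughout, and a small dark tail at saturation could reflect poor plasmid inheritance or inactive cells despite selection.

Run it as designed, and compare background-corrected relative spread at matched fractions of each medium's maximal response, using the three cultures as your replicates. If those curves overlap, carbon source has changed at most sensitivity or output. If one medium stays reproducibly broader well above background, with growth curves showing a comparable phase at eight hours, you have good evidence that it makes the response less uniform.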